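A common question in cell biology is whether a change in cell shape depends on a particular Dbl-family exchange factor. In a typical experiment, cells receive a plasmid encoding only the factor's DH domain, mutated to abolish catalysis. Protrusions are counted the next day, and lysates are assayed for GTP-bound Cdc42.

Most people begin by treating these cells as having reduced exchange activity. Yet Cdc42-GTP may rise. The DH domain also binds an inhibitor, non-muscle myosin II, and excess fragment appears to displace native exchange factors from it. Before interpreting shape, determine active/total Cdc42 for dead and wild-type fragments at matched expression, setting tag-only cells to one. If both exceed one, test whether the native factor has lost bound myosin. Laboratories have obtained differing results, so establish the direction in your cells before calling the fragment dominant negative.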